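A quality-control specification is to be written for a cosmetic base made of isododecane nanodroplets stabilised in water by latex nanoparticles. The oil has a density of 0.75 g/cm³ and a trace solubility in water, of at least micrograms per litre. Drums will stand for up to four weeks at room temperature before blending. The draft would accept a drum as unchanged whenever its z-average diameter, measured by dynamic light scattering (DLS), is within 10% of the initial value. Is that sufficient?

The telling detail is that a slightly soluble oil will stand for weeks. Small droplets can then lose oil to larger ones by Ostwald ripening. In the closely related case of copolymer-stabilised n-dodecane, the distribution coarsens and polydispersity approximately doubles within a month, yet the z-average scarcely responds. Isododecane plausibly shares this behaviour, so the specification should be built on a measurement that does register such growth.

1. Begin with how a droplet moves in an analytical centrifuge. Being lighter than water, it travels inward. Balancing buoyancy against viscous drag gives its speed as v = Δρω²rd²/(18η), where Δρ is the density difference, ω the angular speed, r the distance from the axis, d the diameter and η the viscosity of water.

2. Rearrange to obtain d = √[18ηv/(Δρω²r)]. Successive optical profiles along the cell give the spread of speeds, and hence the spread of diameters.

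3. Droplets should move nearly independently, so dilute to 1.0% v/v in 2 mm cells. Speed varies with diameter squared, so cover the range with 500, 1000, 2000 and 4000 rpm, recording 200 profiles per speed at 10 s intervals.

4. Calculate Δρ with a droplet density of 0.75 g/cm³. The denser latex shell is absent from that figure, so the results serve for following relative change.

5. It follows that the test is a comparison. Measure replicates fresh and at four weeks, with DLS in parallel, and overlay the volume-weighted distributions to find any shift, coarse tail or second population.

6. Quantify broadening. For volume fractions fᵢ summing to one, the mean is m = Σfᵢdᵢ and the standard deviation is s = √[Σfᵢ(dᵢ − m)²].

Rewrite the draft so that growth in width or coarse fraction beyond replicate scatter counts as change, even within the 10% limit. Allow routine acceptance by z-average plus polydispersity once the two techniques agree for this base over four weeks.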